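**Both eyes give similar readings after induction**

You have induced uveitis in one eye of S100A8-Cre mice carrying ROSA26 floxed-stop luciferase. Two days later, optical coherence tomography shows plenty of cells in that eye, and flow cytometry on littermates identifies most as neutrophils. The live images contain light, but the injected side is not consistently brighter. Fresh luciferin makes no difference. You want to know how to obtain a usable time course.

**Likely cause.** This driver can produce false negatives in intact mice, even with abundant neutrophils. Reporter activity in skin may obscure the eye, or neutrophil products may interfere with the enzyme. The mechanism is unproven.

**Test.** Give luciferin, euthanize an affected mouse, and promptly image both globes with the attached tissue trimmed away. If they now differ, masking is the likely problem.

**Remedy.** Switch to LysM-Cre, which is less selective but more likely to give contrast during life. Arithmetic alone is unlikely to rescue the present line. Dilate the pupils, shield the snout and ears, and average three or four exposures of about three minutes, beginning ten minutes after luciferin. Calculate (injected eye flux − opposite eye flux) / head fur flux at every visit, because the strong surrounding glow changes from one session to the next.

**Verification.** Experience with these drivers in uveitis is limited, so try a few animals first. Look for an early rise above sham and baseline values, followed by a decline that matches cytometry. Describe the result as a relative myeloid signal.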